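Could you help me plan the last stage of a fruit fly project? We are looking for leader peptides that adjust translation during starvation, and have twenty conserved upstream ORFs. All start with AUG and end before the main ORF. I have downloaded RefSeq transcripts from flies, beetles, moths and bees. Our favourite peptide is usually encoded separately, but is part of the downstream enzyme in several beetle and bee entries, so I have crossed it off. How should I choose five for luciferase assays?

Put your favourite back for now. In plants, authentic regulatory uORFs can be fused in about a quarter of homologous transcripts, across distant lineages. Your beetle and bee entries could likewise be splice variants.

Begin with established insect regulatory uORFs, then process your candidates identically. Use tBLASTx with E-values up to 2000, retaining transcripts whose largest ORF also matches the main ORF in frame at E below 0.1. Given at least ten transcripts, calculate the fraction whose uORF match lies inside that largest ORF, in any frame.

Pick a cutoff that retains the established regulators. The plant value is 0.3, but it needs checking in insects. If you have few good controls, treat your threshold as provisional.

Among survivors, favour peptide regions conserved in at least three orders, with median pairwise Ka/Ks below 0.5 from one sequence per order, and review their isoforms and protein matches. If your favourite lands just under the cutoff, it is unresolved and merits an assay. Compare its native and frameshifted leaders in both fed and starved cells, since repression may be conditional.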